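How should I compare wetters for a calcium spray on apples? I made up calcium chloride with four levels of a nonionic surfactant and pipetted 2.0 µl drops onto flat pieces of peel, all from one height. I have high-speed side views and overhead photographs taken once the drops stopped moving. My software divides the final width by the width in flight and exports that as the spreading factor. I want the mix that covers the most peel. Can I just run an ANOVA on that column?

Best answer: Run it on wetted area instead. Pipetting a surfactant solution can trap air in the drop, and this tends to happen more in stronger solutions. The drop looks wider in flight although it holds no extra liquid, so your software divides by too large a number. A drop that is one-quarter air scores about 9% low for the same footprint. Your best mix could therefore cover more peel and still get a lower score. An ANOVA cannot detect this bias, and replication will not remove it.

1. Keep the comparison at equal liquid volume and release height, as you have, since the effect of concentration depends on size and speed.
2. Convert volume to a diameter with Dₗ = (6V/π)^(1/3). One microlitre is one cubic millimetre, so yours is 1.563 mm.
3. Look for bubbles just before contact. Flag drops whose imaged diameter D₀ exceeds Dₗ by more than the scatter among surfactant-free drops, filming some if necessary. Their air fraction is about 1 − (Dₗ/D₀)³. If they look large but clear, weigh a batch to check delivery.
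4. Trace the settled area A in overhead photographs taken at the same time after impact.
5. Order the mixes by A. For a unitless score, use √(4A/π)/Dₗ.
6. Give the area gained at each increase in surfactant, because the last addition may do little.
7. Plot D₀, bubble frequency, A and your exported ratio against concentration. A rising D₀ beside a falling ratio points to the denominator.
8. Rank again using only bubble-free drops, since bubbly ones can burst as films and wet extra surface.

The evidence for bubbles is qualitative and limited to one surfactant on one leaf species, so let your own frames decide. If D₀ agrees with Dₗ throughout, your column is valid. Either way, coverage and retention from an orchard sprayer need their own test.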